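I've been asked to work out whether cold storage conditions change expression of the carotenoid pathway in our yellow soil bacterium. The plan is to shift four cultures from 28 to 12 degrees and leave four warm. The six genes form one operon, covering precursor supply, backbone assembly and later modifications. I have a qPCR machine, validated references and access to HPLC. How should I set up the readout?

I'm being asked for one verdict on something with six parts, and it's tempting to measure whichever part gives the nicest primers. That assumes their proportions survive the treatment. Yet the abundance of each stretch of RNA depends on where transcription begins, where it ends and how fast that stretch is destroyed. Stress could plausibly alter any of these unevenly.

Suppose I chose the last modifying enzyme and it stayed flat while the backbone genes dropped. I'd write "no response to cold", and close replicates would only make me more confident in the mistake. I don't know that this operon splits. A cyanobacterial one can when nitrogen runs out, which is reason enough to check mine.

So a shared transcript doesn't entitle me to a single marker, and a null for one gene would belong to that gene alone. I'll design six amplicons, one inside each gene. I'll sample both groups before the shift, at the same hour daily in the cold, and after rewarming, taking growth and carotenoid per cell each time.

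Then I'll fit the reference-normalized Cq values against gene, treatment, time and their interactions, with random effects for culture and RNA sample. Interactions involving both gene and treatment would indicate disagreement. If I find them, I'll report six separate responses and say which follow the carotenoid.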